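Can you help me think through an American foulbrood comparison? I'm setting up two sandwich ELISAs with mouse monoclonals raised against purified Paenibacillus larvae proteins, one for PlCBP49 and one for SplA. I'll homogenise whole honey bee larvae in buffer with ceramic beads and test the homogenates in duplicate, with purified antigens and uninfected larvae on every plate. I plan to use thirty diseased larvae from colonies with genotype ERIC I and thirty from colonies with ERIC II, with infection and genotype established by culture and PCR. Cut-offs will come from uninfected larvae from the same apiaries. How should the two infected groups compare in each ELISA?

You should expect both groups to be positive for PlCBP49, and only ERIC II to be positive for SplA. PlCBP49 is a chitin-degrading protein made by both genotypes. SplA is the surface-layer protein of ERIC II, whereas ERIC I carries a disrupted gene and does not make it.

Cross-reaction with other bacteria could blur that pattern, since whole larvae contain other microbes, sometimes including relatives such as Paenibacillus alvei. To do so, another organism would have to supply a reasonably abundant protein recognised by both the capture and detection antibodies. That is a demanding requirement for a monoclonal sandwich. Larvae with American foulbrood are also overwhelmingly dominated by P. larvae, often approaching a pure culture, so other bacteria contribute little antigen. Ordinary local flora are represented in the uninfected larvae that set your cut-offs, and culture and PCR establish your groups independently of the ELISAs. Cross-reaction is therefore very unlikely to alter this comparison.

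The expected pattern holds. In the PlCBP49 assay, most or all larvae in both groups should exceed the cut-off, with signal varying with bacterial load and disease stage, so the group means need not match. In the SplA assay, ERIC II larvae should be clearly positive and ERIC I larvae should sit with the uninfected controls. PlCBP49 detects the infection, and SplA distinguishes the two genotypes.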